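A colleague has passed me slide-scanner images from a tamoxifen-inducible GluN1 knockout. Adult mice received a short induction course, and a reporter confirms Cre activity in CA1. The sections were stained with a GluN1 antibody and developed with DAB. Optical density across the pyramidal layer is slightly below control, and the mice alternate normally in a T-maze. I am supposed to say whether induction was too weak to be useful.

Recombination happens in individual cells, whereas the scanner reads a nonlinear deposit across many overlapping ones. With DAB, as with chromogenic mRNA staining, strongly labeled neighbors could hide empty cells. Perhaps half the neurons could lack receptors while the rest carry the task. That figure is weakly established, so I need our own count before dismissing the induction.

I will record CA1 neurons from several induced mice and tamoxifen-treated floxed controls at the age of testing. I will clamp near −77 mV, omit magnesium, and include 15 µM glycine and GABA blockers. Slow spontaneous events that withstand 20 µM NBQX but yield to 50 µM D-AP5 identify a positive cell. Clear, exclusively fast events that disappear in NBQX identify a negative one. Cells silent from the outset cannot be scored, and controls should be essentially all positive.

My answer will be the proportion of negative cells, with the mouse count and a binomial interval allowing for clustering. For now, I will tell my colleague that substantial mosaic deletion remains possible.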